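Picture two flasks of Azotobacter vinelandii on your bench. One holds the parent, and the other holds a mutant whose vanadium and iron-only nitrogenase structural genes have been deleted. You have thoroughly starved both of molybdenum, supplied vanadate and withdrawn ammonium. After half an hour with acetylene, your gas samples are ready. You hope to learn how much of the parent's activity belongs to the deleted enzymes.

Ethylene and ethane tell you that chemistry occurred, but neither identifies the protein. This mutant piles up NifDK and keeps its genes for making vanadium cofactor, which may end up inside that protein. So prepare for parental ethylene levels, with about 0.6% ethane in both flasks. Subtracting mutant from parent could make the deleted enzymes look idle. Instead, calibrate both over the same range, subtract cell-free blanks, blot for the proteins and measure leftover molybdenum. The evidence is narrow and the cofactor assignment unproven, so test it by omitting vanadium and analyzing purified NifDK.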